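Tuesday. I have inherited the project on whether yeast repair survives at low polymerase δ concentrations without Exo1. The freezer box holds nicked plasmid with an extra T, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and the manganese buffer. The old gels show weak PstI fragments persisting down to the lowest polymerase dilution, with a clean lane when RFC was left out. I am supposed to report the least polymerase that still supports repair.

A fragment only tells me that both strands were cut close together. PstI can supply one cut on the normal strand while the extra T is still there, and Mlh1-Pms1 can supply the other within five or so bases. So the persistent bands might need no polymerase at all. The clean RFC lane doesn't reassure me, since dropping RFC also shuts down incision.

My series therefore needs a true zero, with no polymerase but with Msh2-Msh6 and all the other ingredients untouched. I'll linearize, digest and compute 100 × fragments / (fragments + full-length linear), then take the zero off each point and keep the raw figures beside it. My answer will be the lowest concentration reproducibly above zero-polymerase cleavage, allowing that the correction is rough. I'll also check once that catalytically dead Mlh1-Pms1 clears that floor.

Could I subtract an Msh2-Msh6 dropout too? No, polymerase δ may displace more without it, and I'd remove too much. I'll request the binding-defective Msh2-Msh6(F337A) and see whether repair goes away with that.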